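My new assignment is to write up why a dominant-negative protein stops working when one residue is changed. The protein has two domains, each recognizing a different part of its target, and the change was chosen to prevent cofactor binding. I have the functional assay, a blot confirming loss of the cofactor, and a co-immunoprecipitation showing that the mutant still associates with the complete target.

Before I blame the cofactor, I need to know that both target contacts survived, since either might produce that band alone. I will repeat the pull-down with the exact wild-type and mutant constructs from the functional assay, using the complete target and versions missing each binding region in turn. If both contacts hold separately, the cofactor explanation is supported. If the mutant loses one that wild type retains, inhibition may need that contact, the cofactor or both. For now, I can write only that inhibition depends on this residue.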